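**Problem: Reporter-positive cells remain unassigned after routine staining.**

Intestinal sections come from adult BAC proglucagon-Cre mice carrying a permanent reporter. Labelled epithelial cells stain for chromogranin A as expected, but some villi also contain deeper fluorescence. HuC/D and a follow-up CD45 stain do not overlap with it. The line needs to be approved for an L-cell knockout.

**Likely cause:** The driver recombines in villus mesenchymal cells that lack proglucagon. Endocrine, neuronal and leukocyte markers leave them unidentified, making them easy to dismiss. They can apparently drive a knockout phenotype, although that evidence is limited to a tumour suppressor.

**Remedy:**

1. Restain for GLP-1, vimentin and α-smooth muscle actin. Either mesenchymal marker alone misses cells, and S100A4 is no substitute.
2. Score lamina propria and epithelium separately across many villi, including proximal duodenum. Use mice of phenotyping age, because newborn tissue looks misleadingly clean.
3. In confocal stacks, identify stroma by core position, spindle or strand shape and absent hormone. Vimentin also occurs in some L cells.
4. Per mouse and region, report labelled GLP-1 cells over all GLP-1 cells (coverage) and over all labelled cells in both compartments (specificity). Add the proportion of villi with labelled cores.

**Before approval:** Assay target expression and recombination in separated tissue fractions, since whole-gut PCR mixes the sources. If both compartments express the gene, require confirmation with an epithelium-restricted driver.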